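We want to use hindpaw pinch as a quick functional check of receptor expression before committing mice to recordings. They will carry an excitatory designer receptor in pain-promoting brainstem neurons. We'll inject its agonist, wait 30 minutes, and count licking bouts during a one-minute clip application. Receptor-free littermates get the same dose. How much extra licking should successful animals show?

Off-target effects of the agonist are the usual objection, but your dosed littermates cover those. I'm more concerned that you expect one action to keep rising with intensity inside a fixed minute. As a reaction grows, an animal may switch to another action, leaving less time for the one being counted.

Here the other action is paw shaking. Activating such neurons can increase shaking while licking bouts fall, probably because the two compete. The evidence is limited to one circuit, but you might see no extra licking at all, and reject your best-expressing mice as failures.

Don't select animals on licking alone, since a heightened response can look like analgesia. Film a baseline after dosing, the minute with the clip, and about five minutes after removal. Time shaking and licking separately in each period. The pattern to look for in successful animals is more shaking during the pinch, followed by licking that continues for minutes after the littermates have settled.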